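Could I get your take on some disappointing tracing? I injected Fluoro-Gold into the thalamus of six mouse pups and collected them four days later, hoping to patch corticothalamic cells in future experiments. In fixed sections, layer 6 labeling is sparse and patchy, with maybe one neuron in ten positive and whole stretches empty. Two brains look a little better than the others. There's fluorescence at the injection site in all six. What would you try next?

I'd suspect the injections missed or only partly filled the nucleus serving the cortex you examined. Corticothalamic projections are tightly topographic, so small or misplaced deposits leave whole stretches empty, and fluorescence at the site only shows that tracer went in.

First, map all six deposits against a developmental atlas and scan the whole cortex, comparing the two better brains with the rest.

- If dense labeling appears elsewhere, or the deposit is off target, recalibrate coordinates with dye in same-age pups. Aim for VPM/POm for barrel cortex.
- If deposits are on target but small, inject 50 to 100 nl at each of two or three sites, waiting five minutes before withdrawal to limit reflux.
- If you injected in the first few postnatal days, many layer 6 axons had barely entered their nuclei. Try P7 or later.
- If cells are merely faint, check your UV filter set and try an anti-Fluoro-Gold antibody on spare sections. Four days is normally enough for transport.

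For patching, I'd switch now to red retrobeads or CTB-555, since Fluoro-Gold needs UV illumination and can be toxic. Beads spread little, so use several sites. You only need one well-labeled patch per slice to record from. If targeting stays unreliable, Ntsr1-Cre (GN220) crossed to Ai14 labels layer 6 corticothalamic neurons without surgery.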